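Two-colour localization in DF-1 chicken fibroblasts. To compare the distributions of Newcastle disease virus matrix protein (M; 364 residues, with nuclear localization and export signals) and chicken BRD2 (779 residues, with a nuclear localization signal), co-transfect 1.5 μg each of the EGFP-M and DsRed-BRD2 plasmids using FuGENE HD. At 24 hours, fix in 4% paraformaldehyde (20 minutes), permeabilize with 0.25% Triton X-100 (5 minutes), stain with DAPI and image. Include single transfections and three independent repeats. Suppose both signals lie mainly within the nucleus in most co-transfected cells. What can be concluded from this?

Both proteins carry nuclear localization signals, so I expect them in the nucleus, and M's export signal need not prevent accumulation if import is faster. I still want to ask whether anything added could produce that picture.

I'll take the tags first. EGFP adds about 27 kDa to a roughly 40 kDa protein, and DsRed adds a similar mass to the much larger BRD2. To mislead me, they would have to drive nuclear accumulation, but neither has a nuclear targeting signal, and free fluorescent protein spreads through both nucleus and cytoplasm. Extra bulk hinders passive entry, so enrichment points to the proteins' own signals. DsRed can tetramerize and cluster its partner, depending on the variant, which would matter for interpreting puncta but hardly for identifying the compartment.

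Could the overlap be optical? Immature DsRed emits some green, and ultraviolet exposure can convert DAPI to a green-emitting form. Either would have to rival overexpressed EGFP, which is unlikely, and the DAPI-stained DsRed-BRD2 single transfection would reveal it.

Then there is the handling. Triton could strip soluble cytoplasmic M and exaggerate the nuclear share, but twenty minutes in paraformaldehyde should anchor most of it before that brief exposure. Fixation dims fluorescent proteins somewhat and can alter fine chromatin association, but should not move the bulk across the nuclear envelope. FuGENE and plasmid DNA can stress cells, but have no evident reason to send both fusions into the nucleus.

I would conclude that tagged M and chicken BRD2 both localize mainly to the nucleus of DF-1 cells at 24 hours, giving them the opportunity to interact. Sharing that compartment does not demonstrate binding or recruitment, since each can get there independently. I would compare their subnuclear patterns with the single transfections to look for redistribution, and use co-immunoprecipitation to test association.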